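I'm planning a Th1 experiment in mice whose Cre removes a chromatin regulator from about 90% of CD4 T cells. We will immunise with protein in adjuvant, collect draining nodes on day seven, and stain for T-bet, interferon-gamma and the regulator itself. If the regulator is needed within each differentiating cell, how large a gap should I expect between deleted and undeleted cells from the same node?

Bear in mind that the two populations share a supply of signal to which they both contribute. Wherever cells encourage one another to differentiate, disabling nine in ten can hold back the tenth, although nothing is wrong with it.

Th1 cells make interferon-gamma, which promotes T-bet expression in their neighbours. If your deleted majority stops contributing, the undeleted cells may also respond poorly. The gap could shrink or vanish, and you might wrongly decide that the regulator acts only through the environment. Such joint failure can occur in Th2 responses, probably through a shortage of IL-4. For Th1 it is only a suspicion, because IL-12 and interferon-gamma from other cells may sustain the response, so I can't give you a size.

Immunise separate control mice alongside yours. If your undeleted cells match theirs, or clearly outperform the deleted cells, the comparison within the node is useful. If both your populations are equally weak, an intrinsic requirement remains entirely possible.

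The deciding comparison is then between donors in a mixed chimera. Reconstitute irradiated hosts with congenically marked control and mutant marrow at 1:1, which should raise gene-sufficient cells from 10% to 55%. Immunise after at least eight weeks, confirm that the control donor responds well, and look for a mutant deficit with a paired test.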